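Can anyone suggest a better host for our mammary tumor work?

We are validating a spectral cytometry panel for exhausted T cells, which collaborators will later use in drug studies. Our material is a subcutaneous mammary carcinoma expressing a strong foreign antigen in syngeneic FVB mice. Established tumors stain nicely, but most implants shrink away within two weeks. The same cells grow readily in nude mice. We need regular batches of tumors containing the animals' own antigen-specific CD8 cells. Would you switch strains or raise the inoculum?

Keep the FVB mice. Nude mice largely lack the T cells you want, and a heavier inoculum can still fall to the initial CD8 response. Instead, remove CD8 cells just while the graft settles in. That can give you a tumor in each mouse, and about three weeks later the cells are back, plentiful in the tumor and positive for exhaustion markers. The likely reason is that antigen production outlasts the antibody, leaving time for priming.

This is supported by just one lab's pancreatic model, so first run a small batch beside isotype-treated mice and compare establishment, growth and infiltrates.

1. Obtain a proven CD8-depleting antibody. Many people use 2.43.
2. Inject 2.5–5 million tumor cells under the skin and 200 µg of antibody intraperitoneally that same day. That is the only dose.
3. Look for CD8 loss in blood after a few days, then check each week for their return. Make sure the injected antibody does not block your detection reagent.
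4. Take tumors near day 21. If CD8 cells remain low, wait as far as humane endpoints permit.
5. Include PD-1, LAG-3, TIGIT, CD39, Ki67, CD44, CD62L and a matching multimer. Most CD8 cells should be CD44-positive and CD62L-negative. Leave channels for CD4 and Foxp3, as regulatory cells can be a sizable minority.
6. Record the proportion of mice with tumors, CD8 cells per gram and interferon gamma after peptide stimulation. Cells that stain as exhausted may retain function.

Tell your collaborators to give their drugs to undepleted mice as well, and to compare CD103 on tumor-specific CD8 cells in both groups. The returning population may differ in repertoire or residency, and a temporary block at implantation can leave tumors incurable by radiation plus anti-CTLA4. Starting that regimen three weeks after anti-CD8 is untested, so they need those controls to interpret a failure.

Avoid this preparation for questions about initial priming, natural rejection or time points before recovery.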